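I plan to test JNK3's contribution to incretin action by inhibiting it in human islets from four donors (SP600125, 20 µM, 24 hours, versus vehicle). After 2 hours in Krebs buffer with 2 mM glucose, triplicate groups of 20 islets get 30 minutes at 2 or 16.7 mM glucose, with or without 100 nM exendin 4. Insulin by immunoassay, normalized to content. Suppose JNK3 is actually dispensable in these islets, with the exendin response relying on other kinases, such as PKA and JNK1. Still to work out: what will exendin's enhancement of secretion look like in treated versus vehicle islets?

Let's follow the signal from exendin to the insulin we measure. Exendin binds the GLP-1 receptor, raises cAMP and, on our assumption, amplifies secretion through kinases including PKA and JNK1. Losing JNK3 alone would change nothing.

But SP600125 inhibits JNK1 and JNK2 about as well as JNK3, and at 20 µM it also reaches other kinases. We therefore block part of the pathway exendin needs. Could the drug leave during the two hours in Krebs buffer? It is reversible, so some activity may return if we omit it there, but the effects of 24 hours of altered signalling and gene expression are unlikely to reset fully.

Next we divide released insulin by content. Treatment could change that denominator, but it largely cancels when we compare secretion with and without exendin within each treatment.

We should expect clear enhancement at 16.7 mM glucose in vehicle islets and blunted enhancement in treated islets, with PKA probably preserving some response. Neither should respond much to exendin at 2 mM. The size of the loss depends on JNK1's share and on washout, and it would mimic a JNK3 requirement even though JNK3 is dispensable. To separate them, we need selective JNK3 knockdown, confirming that JNK1 and JNK2 are spared.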